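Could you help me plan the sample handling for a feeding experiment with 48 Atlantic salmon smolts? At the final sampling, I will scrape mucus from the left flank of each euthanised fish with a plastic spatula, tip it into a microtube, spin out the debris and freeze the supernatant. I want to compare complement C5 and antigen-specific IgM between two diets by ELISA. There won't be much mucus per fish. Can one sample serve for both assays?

Take one scraped sample from each fish and divide its supernatant between the two assays, as you intend.

Separate collections can be necessary when mucus is taken up in a wipe, swab or pad, because an absorbent can lower one protein's reading while sparing another's. In salmon skin mucus, medical wipes lower the C5 signal, gauze lowers specific IgM, and cotton lowers both. Anyone using those materials needs to check each target against mucus processed without them. Your mucus goes from spatula to tube and never touches an absorbent, so you have no reason to spend any of it on that test.

Scrape the same area on every fish, since specific IgM reads higher at the tail than on the trunk. Keep the pressure and number of strokes consistent, hold the tubes on ice, and freeze a separate aliquot for each ELISA. Spread both diets across the plates, and include a standard or reference dilution curve on each. Then go ahead and compare the diets for both proteins.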